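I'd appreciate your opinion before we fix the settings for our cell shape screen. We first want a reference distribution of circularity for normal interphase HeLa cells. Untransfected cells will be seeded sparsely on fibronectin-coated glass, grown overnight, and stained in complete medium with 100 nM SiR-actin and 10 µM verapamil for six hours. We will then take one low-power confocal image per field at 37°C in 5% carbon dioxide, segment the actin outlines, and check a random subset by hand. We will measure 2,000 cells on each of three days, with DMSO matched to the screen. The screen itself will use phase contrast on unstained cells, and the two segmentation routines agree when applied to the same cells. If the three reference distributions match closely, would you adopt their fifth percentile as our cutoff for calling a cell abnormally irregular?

A fifth percentile from 2,000 cells has about a hundred cells below it each day, so sampling noise should be modest. Sparse seeding and hand checks limit errors from merged outlines, a single low-power exposure leaves little opportunity for light damage, and the DMSO is matched. Switching from fluorescence to phase contrast could have mattered, since circularity is sensitive to how a perimeter is traced, but your routines agree on the same cells.

That agreement shows that both methods measure a given shape alike. Do the stained cells have the shapes that unstained cells would have? SiR-actin is derived from jasplakinolide, which stabilizes actin filaments, and actin turnover governs the protrusions and retractions that set circularity. At 100 nM alone, the probe is often well tolerated. However, verapamil is there to block its efflux and raise the amount inside the cell, so the nominal dose is less reassuring than it looks. Verapamil also blocks calcium channels and may have effects of its own. Six hours is ample time for a cell to remodel its outline, and your screened cells will receive neither compound.

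If the treatment suppresses protrusions and makes cells rounder, the cutoff will be too high, and you will call too many normal cells irregular. If it produces ragged or retracted edges, the cutoff will be too low, and you will miss real hits. A change confined to the most irregular cells could move the fifth percentile while barely affecting the median. Three closely matching days would not expose any of this, because each repeats the same treatment.

I don't know the direction of the shift, and it may prove small, but you have no need to carry that uncertainty into the whole screen. I would not adopt this cutoff. Build the reference from unstained, DMSO-matched cells in phase contrast, with the screen's own segmentation and the same three-day design. If those distributions agree, use their fifth percentile, which by definition will flag about one normal cell in twenty.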